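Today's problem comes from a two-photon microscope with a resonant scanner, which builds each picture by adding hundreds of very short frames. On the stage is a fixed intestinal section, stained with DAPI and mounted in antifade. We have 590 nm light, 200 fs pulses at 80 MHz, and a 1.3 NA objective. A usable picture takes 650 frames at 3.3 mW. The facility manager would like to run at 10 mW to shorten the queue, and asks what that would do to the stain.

Start by finding how this stain's bleaching depends on power, because that exponent largely decides the answer. Many of you will want to cube the power ratio, predicting 27 times faster fading and three times the bleaching per picture. But exponents do not transfer reliably between dyes. For mounted DAPI under these conditions, expect a bleaching exponent, b, above 1 and no higher than 2. The signal exponent, s, is around 1.7.

With a power ratio r, fading changes by r^b, frame number by r^(−s), and dose at equal counts by r^(b−s). So tripling gives 3–9 times faster fading, as few as 100 frames, and about 0.5–1.4 times the dose. Plan for the high end. Saturation may set in above roughly 7 mW, and if signal rises only fivefold, the dose could reach 1.8 times.

Those figures rest on little evidence, and the doses are only calculated, so here is how you settle them on this scanner.

First, take a stained section in the actual mountant, since DNA binding and antifade both affect the dye.

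Second, measure signal per frame, S, against power at the specimen. The log-log slope below any flattening is s. Then turn the power back down. If the original signal returns, the flattening was saturation. If it stays low, you bleached the field.

Third, record decays on fresh fields at 3.3, 6 and 10 mW, correcting for laser drift. Fit the rate per frame, k, using the initial slope if the decay is not exponential. The slope of log k against log power is b.

Fourth, compare k/S, your bleaching cost per photon, and pick the fastest acceptable setting. With exponential decay, N frames lose 1 − exp(−kN).

Finally, examine count-matched pictures for dimming, structural damage and shifts in whatever you measure. Measure again for another wavelength, dye, mountant or pulse regime, or for live cells.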